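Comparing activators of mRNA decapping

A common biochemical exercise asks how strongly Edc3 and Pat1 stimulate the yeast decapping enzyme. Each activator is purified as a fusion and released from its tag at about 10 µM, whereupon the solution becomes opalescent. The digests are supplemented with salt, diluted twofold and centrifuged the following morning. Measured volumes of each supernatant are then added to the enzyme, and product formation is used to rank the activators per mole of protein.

Such a ranking may reflect losses in the centrifuge. Both activators form condensates at submicromolar concentrations that resist salt and glycerol but yield to arginine. Treat them within the first hour, as overnight aging raises the amount required. For each protein, try pH-adjusted arginine from 0 to 750 mM and calculate recovery as supernatant band intensity divided by that of an equal unspun volume. Maintain the lowest concentration giving nearly complete recovery, quantify the stock and assay that day with equal residual arginine in every reaction. Verify activity against never-condensed protein, since dissolution does not guarantee folding.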